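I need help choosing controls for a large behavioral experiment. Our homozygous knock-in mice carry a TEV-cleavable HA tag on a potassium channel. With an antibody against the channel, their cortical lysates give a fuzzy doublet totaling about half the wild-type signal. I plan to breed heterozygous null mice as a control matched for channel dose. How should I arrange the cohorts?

Hold off on that breeding, because your knock-ins may have a normal channel dose. A small tag can blur a band and weaken its detection, in which case half-dose controls would be mismatched.

Settle this with fresh lysates, omitting SDS, heating and cysteine-alkylating inhibitors. Give each knock-in and wild-type sample parallel TEV and mock incubations. Begin at 1:50 enzyme to protein by mass, pH 8, 1 mM DTT and 30°C for an hour, then adjust until the channel forms a single untagged band near the wild-type position. Denature and blot the four sets together, probing a retained epitope. Include smears when quantifying, and correct for loading.

For each treatment, calculate the knock-in mean over the wild-type mean, with a confidence interval across mice. Verify that digestion spares the wild-type signal, and cross-check by staining sections for the native channel.

Let the cleaved ratio choose your cohorts. If it is close to one, use wild-type littermates. If it remains near half, add the heterozygous nulls after measuring their channel levels too.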